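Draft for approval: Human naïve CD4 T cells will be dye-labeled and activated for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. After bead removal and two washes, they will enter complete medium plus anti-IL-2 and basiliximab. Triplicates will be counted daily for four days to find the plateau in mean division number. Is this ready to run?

Comments: The endpoint needs living cells long after one of their supports is removed. Eliminating a confounder that also maintains viability tends to destroy the late data. Here, IL-2 blockade will thin the cultures just as division levels off, so the apparent plateau could be misplaced.

With both blockers present, a modest IL-2 supplement preserves these cells without extending division, even above the antibodies' neutralizing capacity. Please amend as follows.

1. Count a baseline sample after washing.
2. Replate with 5 µg/mL MQ1-17H12, 1 µg/mL basiliximab and 31.6 U/mL IL-2.
3. Retain antibodies-only and medium-only controls.
4. Confirm that late survival improves while division matches adequately populated antibodies-only wells. Lower the IL-2 if division rises.
5. Estimate the plateau from the supplemented wells.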